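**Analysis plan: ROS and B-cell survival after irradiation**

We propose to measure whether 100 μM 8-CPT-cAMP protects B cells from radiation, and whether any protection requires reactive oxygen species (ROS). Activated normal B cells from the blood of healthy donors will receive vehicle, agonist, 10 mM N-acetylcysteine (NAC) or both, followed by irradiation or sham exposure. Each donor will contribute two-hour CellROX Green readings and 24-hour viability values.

The usual first choice is to compare protection with and without NAC, and we will do exactly that. This comparison fails in B-cell precursor leukemia cells, where NAC and 8-CPT-cAMP jointly cause apoptosis that resembles a loss of protection. Our cultures are activated normal blood B cells, which tolerate the pair at the concentrations planned, so both reagents stay.

Within each donor and treatment, we will divide irradiated viability by sham viability and subtract the result from one to obtain radiation-specific killing. Protection will equal 1 − (killing with agonist / killing without agonist). Each donor will thus supply one protection estimate with NAC and one without, and these will be compared as pairs.

The CellROX Green readings will show whether NAC reduced ROS. Where the agonist protects, protection that persists despite reduced ROS will be reported as evidence against dependence. If NAC diminishes ROS and protection together, we will report support for dependence and follow up with a second scavenger.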